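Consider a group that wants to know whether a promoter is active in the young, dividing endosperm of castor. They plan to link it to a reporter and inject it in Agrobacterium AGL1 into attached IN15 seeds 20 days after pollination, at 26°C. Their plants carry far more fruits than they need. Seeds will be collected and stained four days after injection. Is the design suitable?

**Matching seed age to the question**

Injecting young castor seeds fails when the assay requires weeks of further growth. Nearly all seeds injected 20–30 days after pollination abort within 20 days, so work on oil composition is better begun at about 40 days.

This experiment has different needs. Its subject is the dividing endosperm itself, and a reporter signal in older tissue would not answer the question. It also ends on day four. About half of even the youngest seeds remain alive five days after injection, and with fruits to spare, that loss is affordable.

The number to inject is the number of usable fruits wanted, divided by the product of the survival and expression fractions. Taking survival as one half and assuming that 60% of survivors express, nine usable fruits require 30 injections. As in any promoter assay, a positive control should confirm that tissue of this age expresses an introduced construct, and an empty vector should reveal background staining.

The group should inject at 20 days as planned and stain the living seeds four days later.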